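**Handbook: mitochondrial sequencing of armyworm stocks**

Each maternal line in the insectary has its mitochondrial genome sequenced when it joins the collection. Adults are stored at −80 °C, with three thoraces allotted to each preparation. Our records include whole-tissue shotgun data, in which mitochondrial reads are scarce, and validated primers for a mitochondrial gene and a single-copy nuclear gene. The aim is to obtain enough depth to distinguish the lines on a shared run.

Libraries are made from the **third** pellet. Perform every centrifugation for 10 minutes at 4 °C.

1. **Disrupt the thoraces in a Dounce** with 1 mL of cold buffer (0.32 M sucrose, 1 mM EDTA, 10 mM Tris-HCl, pH 7.8). Put a little aside, because enrichment must be judged against the starting material.
2. **Centrifuge at 1,000 × g and retain the liquid.** This removes cuticle and debris but, contrary to the textbook scheme, leaves much of the nuclear DNA from moth thorax in suspension.
3. **Centrifuge at 6,000 × g and again retain the liquid.** This is the decisive step, since it removes nuclear material that would probably otherwise reach the library. The pellet offers no enrichment over whole tissue and may be depleted, although evidence for depletion is thin. Store it for quality control only.
4. **Centrifuge the liquid at 13,000 × g and extract the sediment.** The remaining mitochondria come down here with far less nuclear DNA.
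5. **Test the homogenate and the last two pellets with both primer pairs**, because appearance cannot show DNA composition. From qPCR, take ΔCt = Ct(nuclear) − Ct(mitochondrial) and E = 2^(ΔCt of fraction − ΔCt of homogenate). Expect E near or below one for the second pellet and in the tens for the third.
6. **Calibrate step 3 whenever the species or tissue is new**, as the stated force is only a starting point. Give aliquots from step 2 spins of 2,000, 4,000, 6,000 or 8,000 × g, then complete steps 4 and 5. Record the setting with the best final ratio and a usable yield. Excess force sacrifices mitochondria.
7. **Plan the pool** using an expected mitochondrial read fraction of Ep/(1 − p + Ep), where p is the whole-tissue fraction. Run a pilot first, because reads can show less gain than qPCR suggests, and most will probably still be non-mitochondrial.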